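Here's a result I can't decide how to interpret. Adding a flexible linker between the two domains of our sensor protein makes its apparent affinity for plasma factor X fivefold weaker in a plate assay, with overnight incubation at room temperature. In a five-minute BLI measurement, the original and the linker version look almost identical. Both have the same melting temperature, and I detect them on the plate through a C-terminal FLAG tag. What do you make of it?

My best bet is that the linker is being cut overnight by a trace protease in the factor X, probably Xa, which plasma-derived stocks can carry even when they look pure on a gel. Cleavage would separate the FLAG tag from the other domain, so lost signal could look like weaker affinity. Five minutes of BLI allows little digestion, and melting temperature says little about an exposed linker.

Incubate both constructs overnight in assay buffer alone, with your highest factor X concentration, and with factor X plus 1 to 10 µM rivaroxaban. Compare them with fresh protein on an anti-FLAG blot.

- If fragments appear only with factor X and rivaroxaban prevents them, Xa is responsible. Include the inhibitor, or block Xa irreversibly by pretreating the stock with 125 µM EGR chloromethyl ketone (GGACK) for 30 minutes on ice, then dialyze at 4 °C or desalt. Confirm inactivation with a chromogenic Xa substrate, and retest both constructs with the treated stock.
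- If cleavage persists or occurs in buffer alone, try a broad inhibitor cocktail and repurify whichever protein carries the activity.
- If everything stays intact, the short BLI run may be missing a difference in slow off-rates, so extend dissociation to 30 to 60 minutes. If those match too, suspect plate presentation or avidity, and try oriented capture at lower density.

Check the linker and its junctions for arginine or lysine, since replacing one residue may solve it. Meanwhile, I'd shorten the plate incubation to one or two hours and hold off concluding that the linker weakens binding.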